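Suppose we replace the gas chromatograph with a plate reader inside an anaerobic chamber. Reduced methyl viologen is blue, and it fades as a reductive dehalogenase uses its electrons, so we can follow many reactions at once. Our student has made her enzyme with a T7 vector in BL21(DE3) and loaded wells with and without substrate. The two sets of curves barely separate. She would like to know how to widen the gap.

Whatever the detector, only fully assembled enzyme contributes dehalogenation, so making more polypeptide may achieve little. Have her switch to trc expression in DH5α. Even unaided B12 import can then support severalfold more activity. Next, add the uptake genes btuCEDFB on high-copy pRSFDuet. You will object that DH5α lacks T7 polymerase, but cobalt loading and activity can roughly double anyway. Because experience covers few enzymes, she should test both hosts with the same plasmids, alongside an empty helper, comparing substrate-dependent fading per amount of cells and confirming the product.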